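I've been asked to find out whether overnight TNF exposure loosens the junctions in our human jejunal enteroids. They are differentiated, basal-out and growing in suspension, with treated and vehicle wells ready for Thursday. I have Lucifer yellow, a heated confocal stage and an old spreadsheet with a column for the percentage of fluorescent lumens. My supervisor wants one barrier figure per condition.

I must preload the lumens and measure what stays. Healthy enteroids can concentrate Lucifer yellow, probably through apical BCRP, so that spreadsheet could count my best barriers as failures. I'll give them 100 µM at 37°C for roughly 30 minutes, then follow R, lumen over bath intensity, for 90 minutes in calcium-containing medium. My figure will be R(90)/R(0), validated by a sharp drop after 30 minutes with enough EDTA to exceed the divalent cations. Support is thin and varies between labs, so I'll pilot loading and release in spare vehicle wells.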